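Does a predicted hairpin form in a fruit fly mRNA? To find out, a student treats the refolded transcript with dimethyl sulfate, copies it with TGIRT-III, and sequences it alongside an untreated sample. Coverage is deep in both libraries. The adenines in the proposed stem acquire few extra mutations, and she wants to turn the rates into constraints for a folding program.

Start with what produces a mutation. At a given position, let b be the background rate, m the probability of modification, and c the probability that the enzyme records that modification as a mutation. When rates are low, the treated rate is approximately b + mc. Subtracting the control leaves mc, so a small difference indicates protection provided that an exposed base would be both modified and detected efficiently.

That condition can fail for adenine when TGIRT-III reads the ribose adducts made by NAI. Even unpaired adenines may then look quiet. Here, however, the reagent is dimethyl sulfate. It methylates the pairing faces of exposed adenines and cytosines, and TGIRT-III readily records those methylations as mutations. The condition holds, and the ordinary interpretation follows.

She should subtract the untreated rates, mask guanine and uracil as usual for this reagent, and apply standard DMS normalization. Both adenines and cytosines should go into the folding calculation. The stem's weakly reactive adenines count as evidence of protection, consistent with the hairpin.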